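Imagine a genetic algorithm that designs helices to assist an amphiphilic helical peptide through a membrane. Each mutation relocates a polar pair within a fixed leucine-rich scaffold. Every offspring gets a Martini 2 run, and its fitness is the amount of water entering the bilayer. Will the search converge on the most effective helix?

The mutations change residue depth. Since wetting is greatest partway in, selection will settle there. Yet barriers generally shrink further toward the center, substantially because central residues exclude midplane tails without recruiting more water. Selection must therefore see tails too, so count their beads within 2.0 nm laterally of the helix and 0.5 nm of the midplane, and protect offspring with few. The effect is not consistent from lab to lab, which makes an early barrier comparison between central and wettest offspring worthwhile. Keep central designs in the breeding pool regardless of their water score.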